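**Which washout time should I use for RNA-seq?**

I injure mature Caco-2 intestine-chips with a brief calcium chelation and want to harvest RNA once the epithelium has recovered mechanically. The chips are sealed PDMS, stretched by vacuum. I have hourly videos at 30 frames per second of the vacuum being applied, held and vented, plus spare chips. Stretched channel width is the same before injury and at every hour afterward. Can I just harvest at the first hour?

**Best answer**

Those widths cannot choose your time point. PDMS dominates the stiffness, so even an empty chip could stretch equally far. Soft epithelium can still add considerable damping, slowing recoil from roughly 0.7 s to around a second.

Go back to the five seconds after each venting. Convert width to strain, skip any instantaneous jump, and fit ε(t) = ε_rest + A·exp(−t/τ_c). Check the residuals, and confirm on a spare that steady strain is linear in pressure. The retardation time τ_c is your integrity measure.

Next, trypsinize the filmed chips for about an hour, confirm that they are bare, and refilm with identical pneumatics. Damage should push τ_c toward this baseline. Harvest matched chips at the earliest time when τ_c has returned to its pre-injury value, within the scatter between releases and chips. Untreated controls should hold steady throughout.

Results differ between labs, so verify the dip and return against junction imaging before paying for sequencing. If healthy and bare chips match, check for immature tissue or slow venting.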